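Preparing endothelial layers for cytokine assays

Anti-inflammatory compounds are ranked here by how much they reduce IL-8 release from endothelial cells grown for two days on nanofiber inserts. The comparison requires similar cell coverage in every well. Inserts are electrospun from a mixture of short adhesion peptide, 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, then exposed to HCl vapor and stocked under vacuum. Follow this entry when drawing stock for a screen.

1. Give unrinsed inserts 12 hours in room-temperature 1 M NaOH, observing corrosive precautions. This secures the peptide. Wetting first with water or medium lets it escape, so cells clump or detach as on unmodified PVA, distorting IL-8 rankings.
2. Only afterward, wash in medium until the pH settles at its normal value, so that no base reaches the cells.
3. Before dosing, confirm better coverage than on NaOH-treated, peptide-free inserts. This check matters because the treatment is not established for every peptide or cell type.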